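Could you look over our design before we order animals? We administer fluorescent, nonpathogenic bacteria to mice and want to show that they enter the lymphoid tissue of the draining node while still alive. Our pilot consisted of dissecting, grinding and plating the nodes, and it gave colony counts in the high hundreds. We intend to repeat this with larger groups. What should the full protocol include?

The most important addition is a count of where the bacteria lie. A dissected node brings its capsule and attached lymphatics with it, however neatly you trim. These can contribute hundreds to a thousand colonies with almost no entry, and larger groups will not remove that bias. The evidence for that range is thin, so use the following steps to check your own organism.

1. Assign separate mice or matched nodes to culture and imaging, since one specimen cannot serve both. Include mice given nonfluorescent bacteria as background controls.

2. Keep the capsule and neighboring tissue on imaging specimens. Give them 24 hours in 4% paraformaldehyde and 24 hours in 30% sucrose, both at 4°C. Freeze in embedding medium and cut 10 µm longitudinal sections at several depths.

3. Let the pilot determine how much you image. Examining a fraction f of tissue containing N bacteria gives about N × f sightings. The probability of none is exp(−N × f) for random scattering, and higher with clumping. Low counts may mean cutting the entire node.

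4. Label B-cell zones with B220, T-cell zones with CD3 and nuclei with DAPI, avoiding the reporter's color. If GFP is faint, mScarlet may be easier to see.

5. Tile complete sections, including their edges, at about 40×. Classify each intact bacterium under surrounding tissue, capsule or subcapsular sinus, B-cell zone, or T-cell zone. Report all four totals per mouse and the fraction in the two zones.

6. Grow colonies without selection to check that they retain fluorescence. An antibacterial antibody can confirm identity, though it also labels debris. Optional CD11c staining can suggest, but cannot prove, carriage by dendritic cells.

Positive cultures with bacteria in either zone support live entry, although fluorescence does not establish any single cell's viability. Positive cultures with only peripheral bacteria show drainage. Either conclusion holds only for the day sampled.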